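Comparing something with its absence measures everything it does, including effects that have nothing to do with the feature under study.

Consider a transporter in negatively charged vesicles at low salt. Withdrawing calcium can halt it, suggesting regulation. But magnesium also sustains transport, and a version without the calcium sensor still responds to calcium. The membranes probably just need divalent ions.

Or consider lipid-protein nanodisks bringing a signalling protein to mouse blood progenitors. Measured against buffer, all the extra growth seems due to that protein. Unloaded disks, however, can increase cell numbers too, by an unknown route. Each case needs a control that retains the general effect.

**Exercise**

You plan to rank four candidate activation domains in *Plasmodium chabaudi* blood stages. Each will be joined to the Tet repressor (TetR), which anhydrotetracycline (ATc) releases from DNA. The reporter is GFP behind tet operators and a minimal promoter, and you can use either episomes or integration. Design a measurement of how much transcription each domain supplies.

**Solution**

Each candidate is only part of what occupies the promoter, and clearing the promoter erases every part's contribution. Adding ATc thus resembles withdrawing calcium or supplying only buffer. TetR corresponds to the disk, and the domain to its load.

TetR alone can drive expression in *P. berghei*. Whether it does in *P. chabaudi* must be measured. If so, the ATc-sensitive signal would overstate the candidates and make inactive ones seem functional.

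Build the equivalent of an empty disk: TetR without a domain. Match locus, promoters and reporter, and integrate every construct as one copy, because episome numbers vary. Verify comparable protein expression, then measure schizonts, including wild type.

From untreated means, calculate fold activation as (fusion − wild type)/(TetR-only − wild type). Use fusion minus TetR-only if the denominator approaches zero. Rank only those domains that significantly exceed TetR-only across independent experiments, and report the others as making no detectable contribution.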